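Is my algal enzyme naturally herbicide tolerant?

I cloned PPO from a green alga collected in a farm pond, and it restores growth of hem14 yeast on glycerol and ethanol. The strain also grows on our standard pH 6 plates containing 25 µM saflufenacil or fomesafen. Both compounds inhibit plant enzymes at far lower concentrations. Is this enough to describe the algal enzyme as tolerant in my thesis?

No, because yeast carrying a fully susceptible enzyme could behave identically. The concentration needed in agar can exceed the enzyme IC50 several hundredfold, and saflufenacil is relatively weak at pH 6, probably because its charged form enters cells poorly.

Put a known susceptible plant PPO into the same host and vector. Challenge it with 125, 250, 500, and 1,000 µM saflufenacil at both pH 3 and pH 6, checking that the compound stays dissolved. Acidify the agar only after it has been sterilized and cooled. Around 500 µM at pH 3 is a reasonable expectation, although it is not an established optimum.

When you have a condition that almost stops the reference, test your algal strain beside it using roughly four independent cultures. Both must grow on herbicide-free agar of identical pH and DMSO content.

Calibrate afresh for every compound. Carfentrazone, for instance, loses activity in acid and is better started at 100 µM and pH 6. Fomesafen may never suppress your reference, in which case that claim needs a direct enzyme assay.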